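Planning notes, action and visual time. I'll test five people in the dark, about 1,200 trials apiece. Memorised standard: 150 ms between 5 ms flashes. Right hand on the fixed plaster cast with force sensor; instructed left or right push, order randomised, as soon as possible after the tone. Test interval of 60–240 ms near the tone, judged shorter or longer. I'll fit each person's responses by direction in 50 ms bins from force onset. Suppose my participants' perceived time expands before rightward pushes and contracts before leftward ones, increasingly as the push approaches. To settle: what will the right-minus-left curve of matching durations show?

Let's start with what each fit gives us: the physical test duration judged longer than the standard half the time. If perceived time expands by an illustrative 10%, a test of about 136 ms feels like the memorised 150 ms. If it contracts by 10%, we need about 167 ms. Matching duration therefore moves opposite to perceived duration, and right minus left is about −30 ms in this example.

Could the remembered standard spoil that? It may drift over 1,200 trials, and the tone may distort timing too. But we have randomised the directions, so both share the same memory and the same tone. Common shifts largely cancel in the subtraction. To erase the difference, people would need separate standards for each direction, which is unlikely with interleaved trials.

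Next, we are binning by force onset, so different reaction times for the two pushes would put the same bin at different delays from the tone. A plausible mismatch is roughly a few tens of milliseconds, less than one bin. Any tone effect would have to change very steeply to overturn our difference, and the force records will show how large the mismatch is.

Finally, do we have enough resolution? With 600 trials per direction across perhaps eight bins, we average roughly 75 per fit, with fewer at the edges. That gives rough errors of 10 ms per point, enough to see a difference of our example's size across five people. The test interval spans several bins, which smooths the trend without reversing it.

So, under your supposition, we expect a right-minus-left curve that is near zero well before the push and becomes increasingly negative towards force onset. Rightward matching durations fall, leftward ones rise, and the gap is largest in the last bins before the push.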